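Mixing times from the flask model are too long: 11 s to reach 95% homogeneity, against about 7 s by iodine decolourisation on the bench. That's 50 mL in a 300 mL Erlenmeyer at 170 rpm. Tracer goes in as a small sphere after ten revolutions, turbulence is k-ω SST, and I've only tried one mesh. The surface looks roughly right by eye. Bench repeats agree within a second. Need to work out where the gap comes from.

My first suspect is mismatched endpoints, since decolourisation can finish well before 95% homogeneity, especially with generous thiosulfate excess. Reprocess the tracer field using the threshold your reagent ratio implies, counting only liquid and timing from injection. If that gives about 7 s, you've explained the gap.

Otherwise, check the addition. A pipette jet mixes faster than a resting sphere, so match its volume and position, and try gentler bench dosing. Inject after twenty revolutions too, in case the flow is still developing.

Next, confirm that the tracer equation includes turbulent diffusivity, with a Schmidt number near 0.7. SST may also damp eddies in this transitional flow, so try LES if the gap persists, after testing a finer mesh. Coarse meshes usually shorten mixing times, so refinement could widen the gap. Before remeshing, check that the rounded base meets the cone tangentially, as a slight kink can lower the crest. Its effect on mixing is uncertain, so if you find one, smooth it and compare.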